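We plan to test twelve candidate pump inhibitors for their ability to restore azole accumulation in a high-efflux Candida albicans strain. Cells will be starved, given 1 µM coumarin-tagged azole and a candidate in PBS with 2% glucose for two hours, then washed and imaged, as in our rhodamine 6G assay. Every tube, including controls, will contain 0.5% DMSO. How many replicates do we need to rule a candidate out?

Solvent effects are the usual concern, but your matched DMSO takes care of that comparison. Before counting replicates, look at the fact that you are keeping one probe's loading conditions while changing the probe. Those conditions set the cells' physiological state, and a state that suits one molecule may prevent visible accumulation of another. Every sample then sits at background, however often you repeat it.

Here, even a perfect inhibitor would be expected to leave the cells dark, and you would discard it. Rhodamine's conditions don't transfer to this azole, which fails to label even susceptible C. albicans in PBS, with or without glucose. Visible accumulation probably requires growth, though the evidence is limited.

Dilute an overnight culture 1:50 into the rich medium YPAD and shake for two hours at 30 °C. Add the candidate and 1 µM probe directly, incubate for two hours, and keep PBS for washing and mounting. Include a susceptible strain in every run, and call a candidate negative only if that strain is labelled.

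Don't extend the incubation to rescue weak hits. The probe is an active antifungal, and after about 150 minutes it can boost its own uptake, probably by damaging membranes. Run three independent pilot experiments in YPAD, and use their variation in background-subtracted intensity to set your replicate number.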